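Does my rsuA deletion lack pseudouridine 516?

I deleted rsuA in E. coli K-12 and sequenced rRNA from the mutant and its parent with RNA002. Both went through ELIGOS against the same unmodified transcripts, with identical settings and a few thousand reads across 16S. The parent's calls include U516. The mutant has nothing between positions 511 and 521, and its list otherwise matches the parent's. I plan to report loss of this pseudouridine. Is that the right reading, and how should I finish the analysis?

A hasty report can label a modification as lost when the assay could never see it. That happens at sites which go uncalled even in wild type. With RNA002 and ELIGOS, these normally include the three m5C sites, m4Cm1402 and 23S m6A1618. Chemistry alone does not predict them, since m6A2030 is normally called and its disappearance would suggest reduced RlmJ methylation.

Your parent has a call at U516 under the same settings, so that problem does not arise. Your reading is right, and you can finish in the ordinary way.

1. Record your cutoffs and keep them equal for both strains. The usual starting values are an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tuned on known sites in the parent.
2. Show the read depth and calls across positions 511 to 521. A signal can land about five bases from its source, but your mutant's window is empty and well covered.
3. Plot the error rates there for the mutant, parent and transcript. If the mutant matches the transcript, that supports loss. A value in between suggests partial modification, while a value like the parent's suggests that the call merely slipped under a cutoff.
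4. Verify the deletion by sequencing the locus. RsuA makes this pseudouridine, so the genotype supplies the expected explanation.
5. Confirm with a site-specific assay suited to pseudouridine, such as CMC treatment followed by primer extension, ideally including a complemented strain. Error rates are only semiquantitative, so avoid turning them into a percentage modified.

If those routine checks agree, write that the deletion strain has lost pseudouridine 516. Labs have had mixed results over which sites show up, so check your parent's list again before extending the claim to any other position.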